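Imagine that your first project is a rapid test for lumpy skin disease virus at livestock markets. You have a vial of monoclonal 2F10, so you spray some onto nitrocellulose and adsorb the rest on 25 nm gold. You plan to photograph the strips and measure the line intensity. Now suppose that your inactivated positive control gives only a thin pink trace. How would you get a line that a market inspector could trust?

Most people would reach for more conjugate. On this strip, that makes matters worse. Take the optical density from 0.5 up to 2 and the line fades. Pack more antibody onto each particle and it fades as well. Notice that your capture and detector want the same epitope. The detector probably hides it from the line, although that explanation hasn't been proved.

Don't turn this into a universal rule, because laboratories get different outcomes. Some single-antibody Salmonella strips improve with extra gold. You have to measure yours.

So draw a grid. Down the side, write 0.5, 1, 1.5 and 2 times the smallest loading that protects gold against salt. Across the top, write optical densities of 0.5, 1, 2, 4 and 8. Every square gets the same conjugate volume, a blank and a weak positive.

Better still, put 2C6 on the membrane. It captures another epitope and gives about three times your best single-antibody signal. Take that pair through the grid, and keep its strongest setting with a clean blank.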